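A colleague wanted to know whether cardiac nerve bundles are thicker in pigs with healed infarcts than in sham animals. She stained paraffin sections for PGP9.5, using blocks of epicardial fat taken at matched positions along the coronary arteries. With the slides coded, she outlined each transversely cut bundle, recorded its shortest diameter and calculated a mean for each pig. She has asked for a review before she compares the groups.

The measurement is suitable, and she can run the comparison.

PGP9.5 causes trouble in cardiac work when signal from muscle is credited to nerves. Cardiomyocytes make this protein, also called UCHL1, and increase it after infarction. A myocardial homogenate or a whole-field intensity reading over muscle pools the two sources, so it can change without any change in nerve supply.

Her sections are of epicardial fat, and she measured individual bundles that she could recognize under the microscope. Myocyte protein contributes nothing to those diameters. The stain only helps her find the nerves, which is a sound use of it.

She should compare the per-pig means as planned, for example with Welch's t test if their distributions are reasonable, and give the difference with its confidence interval. Matching the sampling positions, coding the slides and treating the animal as the unit were all appropriate. Using the shortest diameter also limits error from slightly oblique cuts. The result can be reported as epicardial nerve bundle diameter without further staining.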